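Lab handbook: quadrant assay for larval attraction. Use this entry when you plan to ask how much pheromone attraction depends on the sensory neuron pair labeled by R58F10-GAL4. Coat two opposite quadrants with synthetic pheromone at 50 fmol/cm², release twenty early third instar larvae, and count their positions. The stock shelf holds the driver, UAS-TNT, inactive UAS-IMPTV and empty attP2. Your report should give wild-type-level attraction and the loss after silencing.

1. Include background-matched UAS-TNT/empty attP2 larvae, which express neither toxin. IMPTV larvae score between these and TNT larvae here, so they understate normal attraction.
2. Run driver-plus-IMPTV and driver-plus-TNT alongside, since their gap shows what requires active toxin.
3. Leave the shortfall's cause open among protein toxicity, driver, insertion and background. Low scores from either line alone would turn suspicion to that stock, while a deficit needing both would turn it to IMPTV expression.
4. Report the non-expressing mean as normal, and subtract the TNT mean for the total deficit.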